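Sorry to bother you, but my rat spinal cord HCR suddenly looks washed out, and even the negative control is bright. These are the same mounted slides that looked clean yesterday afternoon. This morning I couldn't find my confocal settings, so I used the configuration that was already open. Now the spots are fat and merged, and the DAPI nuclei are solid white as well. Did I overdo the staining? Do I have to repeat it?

Your staining is almost certainly fine, and you shouldn't need to repeat it. The slides were clean yesterday, and solid white DAPI, fat spots and a bright negative control together point to saturated images. The configuration you inherited probably uses more laser power or gain than your samples need.

The quickest fix is to recover yesterday's settings from any image you saved, since the original file stores them. Open it in the acquisition software and choose Reuse in Zeiss ZEN, Apply in Leica LAS X, or your system's equivalent. You can also read the metadata in Fiji through Bio-Formats and enter the values by hand. Check the objective and pinhole afterward, as not everything is always restored.

If you didn't save an image, rebuilding the settings doesn't take long.

- Reset the display to its full range, since narrow contrast limits can make good data look washed out.
- Check that the lasers and detection windows match your dyes, use sequential scanning, and set the pinhole to 1 Airy unit.
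- Put on your brightest positive slide and turn on the saturation indicator. Start around 0.5 to 1 percent laser power with moderate gain, then adjust each channel until the brightest real spots reach roughly three quarters of the range. You should see texture within the nuclei again.
- Image the negative control with exactly those settings. It should look dark again, although large motor neurons may show some lipofuscin granules in several channels, which is normal.

Do the adjusting on an area you don't need, because high laser power can bleach the dyes. For the same reason, use fresh fields for intensity measurements if you scanned this morning's for long. Retake the saturated images, as clipped pixels can't be rescued afterward.

Once it looks right, save the configuration under your own name and use it for every slide in the comparison. The slides can wait in the dark at 4°C if you need another booking.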